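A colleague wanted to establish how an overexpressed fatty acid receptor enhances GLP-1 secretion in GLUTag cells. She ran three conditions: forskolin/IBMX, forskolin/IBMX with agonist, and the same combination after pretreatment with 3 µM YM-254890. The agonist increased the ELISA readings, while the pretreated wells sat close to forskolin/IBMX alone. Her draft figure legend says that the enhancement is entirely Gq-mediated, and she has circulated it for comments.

This pattern can arise when YM cuts the underlying forskolin/IBMX response and leaves the agonist's action untouched. As a matter of arithmetic, a 1.5-fold enhancement of a response reduced to two-thirds lands exactly on the original value. YM does suppress this stimulus in GLUTag cells, strongly at 3 µM and still at 100 nM, for reasons that remain unknown. The legend is therefore unsupported.

She should repeat the work using 300 nM phorbol myristate acetate (PMA), whose secretory response withstands YM, after establishing that the enhancement is detectable with it. A calcium titration should set the smallest YM dose giving near-complete blockade, with 100 nM for 15–30 minutes as a starting point.

Both receptor-expressing and control cells need unstimulated, PMA and PMA-plus-agonist wells, all with and without YM. The stimulus-plus-YM condition, missing from her first attempt, must be inspected first.

If that response is preserved, she can express the agonist's percentage increase over the matching PMA-only wells in each group. Consistent shrinkage with YM would support Gq involvement. Simply renormalizing heavily suppressed forskolin data would not settle it.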